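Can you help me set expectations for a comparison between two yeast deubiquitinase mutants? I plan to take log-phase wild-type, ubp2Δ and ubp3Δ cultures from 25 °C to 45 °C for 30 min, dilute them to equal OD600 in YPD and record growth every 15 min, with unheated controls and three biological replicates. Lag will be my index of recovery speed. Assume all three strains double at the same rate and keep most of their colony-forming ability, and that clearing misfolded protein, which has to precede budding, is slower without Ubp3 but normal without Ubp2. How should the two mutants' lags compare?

Lag in an OD curve reflects both how long cells take to resume growth and how many are able to. Since dead cells still scatter light, extra killing in a mutant could look like slow recovery. However, each halving of the viable inoculum adds only one doubling time, and all your strains keep most of their colony-forming ability. Even 70% survival against 90% would add only about a third of a doubling, roughly 30 to 45 minutes. That could blur a marginal difference, but would not account for a substantial delay.

With equal starting densities and doubling rates, the main variable left is the time needed to clear misfolded protein before budding. Subtract each strain's unheated lag from its heated lag, and compare those delays across your replicates.

All three strains should lag longer after heating, but ubp3Δ should lag longest, with its curve shifted later and the same exponential slope, while ubp2Δ should recover at about the same time as wild type.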